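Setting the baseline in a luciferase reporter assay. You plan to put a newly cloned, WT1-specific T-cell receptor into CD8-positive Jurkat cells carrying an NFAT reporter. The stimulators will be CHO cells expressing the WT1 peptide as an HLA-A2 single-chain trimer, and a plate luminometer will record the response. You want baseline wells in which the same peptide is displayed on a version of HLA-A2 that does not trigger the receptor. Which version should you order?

Order V152E first, and qualify it before using it as a baseline.

The familiar hotspot mutant K66A does not silence every HLA-A2-restricted receptor. It still activates a hepatitis B-specific cytotoxic line. If your receptor also responds, subtracting those wells will remove real signal. V152E silences that line as well as an unrelated receptor, using trimers on CHO cells. Whether it silences any others, including yours, is not established.

Work through these steps.

1. Introduce V152E into the WT1 trimer itself, since an irrelevant peptide leaves no recognition to lose. Number from the first residue of the mature heavy chain, ignoring the upstream parts of the fusion.
2. Transiently transfect wild type and mutant side by side. Stain for total surface HLA-A2 and obtain populations with matching levels. A luminometer cannot distinguish a poorly expressed agonist from a silent complex.
3. Run both populations and untransfected stimulators against your reporter. Wild type should give a clear signal, and the mutant should read like the untransfected wells. If the control will also be used with cytotoxic T cells, check their CD107a, IFN-γ and TNF. Three hours works for that coculture, while the reporter should keep its normal incubation.
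4. Repeat the check with stable stimulator clones.

If the mutant still gives a signal, screen other substitutions in the helices. Do not fall back on D227K/T228A, which disrupts CD8 binding. Its cognate trimer is silent alone, yet stimulates the hepatitis B line when the same cell carries plenty of nonstimulatory HLA-A2.

If you later titrate the agonist, do not assume that V152E can harmlessly make up the total HLA-A2. A nonstimulatory V152E trimer boosts that line's response to scarce agonist on the same cell.

Use V152E for the baseline wells only when it reads at background in your own assay, at wild-type surface levels.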